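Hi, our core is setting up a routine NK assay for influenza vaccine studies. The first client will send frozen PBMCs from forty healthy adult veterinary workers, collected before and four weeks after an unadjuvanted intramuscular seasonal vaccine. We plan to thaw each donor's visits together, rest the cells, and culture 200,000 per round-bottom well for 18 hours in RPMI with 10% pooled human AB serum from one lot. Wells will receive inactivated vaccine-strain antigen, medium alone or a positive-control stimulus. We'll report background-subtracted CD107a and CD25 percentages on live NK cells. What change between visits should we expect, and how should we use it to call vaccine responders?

Expecting a rise after vaccination assumes that the vaccine changes donor immunity, that the change is carried into the well, and that NK markers report it. The second step is the weakest. An unadjuvanted intramuscular vaccine chiefly boosts antibody, and washed PBMCs leave the donor's circulating antibody behind.

Pooled adult AB serum almost certainly contains influenza-binding IgG. This will form complexes with the antigen and trigger NK cells through CD16, supplying the same stimulus at both visits. Subtracting medium alone will not remove that response, because it depends on antigen. A donor whose antibody titre rises eightfold could therefore show substantial but identical CD107a responses before and after vaccination, or even a fall if the later vial retains less CD16 after thawing. Paired thawing and a single serum lot reduce technical variation but cannot restore the missing antibody difference.

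Some vaccine effects do travel with the cells. Boosted memory CD4 T cells can supply IL-2 within 18 hours, increasing NK CD25 and degranulation, and NK cytokine responsiveness may itself change. However, adults are already primed to influenza, and T cell boosting by this vaccine is usually modest and variable. Antibody secretion in the well is unlikely to compensate, since the plasmablast burst is over by four weeks. Any occupational exposure to animal influenza would, if anything, add to baseline immunity.

The reasonable expectation is clear antigen-induced activation at both visits, with little change in CD107a and perhaps a modest average rise in CD25, although not all labs find so little change with serum held constant. Using those differences to call responders carries a high risk of labelling successfully vaccinated people as nonresponders. The core should request paired donor sera and base responder calls on conventional haemagglutination-inhibition seroconversion, reporting the NK results as continuous measures of cellular responsiveness under fixed antibody conditions. If no sera were banked, it should make no responder calls.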